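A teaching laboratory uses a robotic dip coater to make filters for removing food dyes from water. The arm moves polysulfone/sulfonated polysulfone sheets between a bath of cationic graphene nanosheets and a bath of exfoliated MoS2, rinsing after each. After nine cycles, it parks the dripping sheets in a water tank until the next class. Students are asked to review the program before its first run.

The sheets reach the tank without ever having dried.

**Why does that matter?** Charge attraction alone may not anchor the coating, which can float away as a brown film.

**What should the program include?** Add 10 minutes at 60 °C between the last rinse and the tank. The evidence is only visual, so compare soaked heated and unheated sheets for peeling.

**Why not dry them thoroughly?** A dehydrated support loses its permeability. Brief heating costs only about a fifth with this nanosheet polycation, which limits MoS2 restacking.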